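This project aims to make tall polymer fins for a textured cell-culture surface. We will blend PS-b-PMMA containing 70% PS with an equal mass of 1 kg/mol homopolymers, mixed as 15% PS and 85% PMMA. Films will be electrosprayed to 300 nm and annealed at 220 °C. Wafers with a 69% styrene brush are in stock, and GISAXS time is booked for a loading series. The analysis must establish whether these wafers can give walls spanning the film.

Rejecting the stock wafers because neat lamellae need 55–60% styrene could discard a suitable surface. With this much short homopolymer, our working prediction is mostly vertical lamellae through the full thickness. Short chains probably seek the substrate, and upright lamellae admit both kinds, whereas flat layers would shut out the abundant PMMA homopolymer.

We will first estimate total PS as (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of the copolymer and additive. Here, 0.5 × 0.70 + 0.5 × 0.15 gives about 0.43, which suggests lamellae. We will avoid higher loadings, since disorder can begin just above one half with very PMMA-rich additions.

We will then follow the primary peak q* upward in loading. In-plane peaks at integer multiples of q*, without a ring, will count as evidence of vertical lamellae.

Acceptance will also require cross sections showing walls that reach the brush. Horizontal layers can hide behind the beamstop, some compositions give mixed orientations, and the prediction rests on a narrow range of conditions.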